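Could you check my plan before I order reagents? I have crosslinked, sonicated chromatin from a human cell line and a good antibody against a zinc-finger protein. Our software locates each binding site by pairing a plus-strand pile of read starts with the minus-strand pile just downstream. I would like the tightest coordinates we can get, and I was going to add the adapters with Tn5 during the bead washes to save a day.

Spend the extra day on ligation. Your software needs plus-strand starts left of the protein and minus-strand starts right of it, which sonicated fragments spanning the crosslink provide. On-bead tagmentation scatters both kinds to both sides and can favor longer fragments, so positions become less precise.

Shear consistently short, then elute, reverse crosslinks and purify. End-repair, A-tail, ligate adapters and index by PCR, keeping short inserts during cleanup. Call each site at (forward mode + reverse mode)/2. Few factors have been examined this way, so confirm strand separation around strong, isolated motifs.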